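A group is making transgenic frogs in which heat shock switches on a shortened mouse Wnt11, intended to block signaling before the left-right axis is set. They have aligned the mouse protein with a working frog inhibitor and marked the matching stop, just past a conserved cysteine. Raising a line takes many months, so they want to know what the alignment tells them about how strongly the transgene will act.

Inhibition depends on how much fragment accumulates and how well each molecule interferes. Both depend on the whole fragment's sequence, whereas alignment matches only positions. Equivalent cuts can therefore behave oppositely: stopping 12 residues earlier strengthens human WNT11 but weakens frog Wnt11b. That single pair cannot predict mouse.

It follows that the group should test the aligned stop, one about 12 residues earlier, and a neighbor before raising lines. Inject equal mRNA doses and compare loading-normalized protein with full-length ligand. Choose an abundant fragment that increases absent pitx2c, since bilateral expression suggests overactivation.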